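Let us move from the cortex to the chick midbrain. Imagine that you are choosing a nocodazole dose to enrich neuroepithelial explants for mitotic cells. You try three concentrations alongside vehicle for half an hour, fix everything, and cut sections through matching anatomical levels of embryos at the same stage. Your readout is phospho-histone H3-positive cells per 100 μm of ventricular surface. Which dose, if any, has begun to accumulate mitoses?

The usual approach is to rank the doses by density, but that assumes the drug leaves the surface length alone. Microtubules hold progenitors tall and narrow. Remove them, and the cells can shorten and spread apart. In mouse cortex, brief exposure can lengthen the surface about 1.2–1.3-fold, taking roughly a fifth off the density. That could hide the accumulation you want.

So trace the apical contour between matched anatomical landmarks. For each dose, divide treated length by control length to get s, then multiply that dose's densities by s. Alternatively, count every apical mitosis between the landmarks. Show raw density, s and corrected density, and include the error in s when comparing doses.

Do not borrow the mouse factor. Results are mixed across laboratories, and chick tissue may behave differently, so look for a thinner wall and larger ZO-1 outlines en face. If those outlines indicate equal expansion in both directions, sections of fixed thickness need s². Only then ask which dose exceeds vehicle, remembering that the count reflects both arrival and mitotic exit.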